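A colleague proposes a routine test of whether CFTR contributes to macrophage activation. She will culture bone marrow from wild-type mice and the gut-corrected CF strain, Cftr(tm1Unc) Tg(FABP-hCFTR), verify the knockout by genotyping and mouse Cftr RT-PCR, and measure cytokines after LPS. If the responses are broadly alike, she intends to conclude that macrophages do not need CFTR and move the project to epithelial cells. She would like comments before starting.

The proposed conclusion would not follow, because both sets of macrophages express CFTR. In marrow-derived macrophages of this strain, the human rescue gene is transcribed despite its intestinal promoter, at roughly the level of Cftr in wild-type cells, and CFTR protein is present. This occurs across separate colonies, so she should assume it applies to hers. Both of her verification tests would confirm the mouse knockout and miss the human product.

I suggest the following revisions.

1. Change the donors for the loss-of-function question, which matters more than anything else here. She should first try Cftr-null, F508del or G551D mice and check the full genotype, since a mutant line may also be gut-corrected. This disposes of the confound, although it does not promise a hyperinflammatory response.

2. Keep the first round small. Intestinal obstruction often kills complete knockouts early.

3. Test the gut-corrected macrophages after differentiation, alongside wild type. She should treat their RNA with DNase and perform RT-PCR with primers that recognize both species' CFTR, including reactions without reverse transcriptase to expose leftover transgene DNA.

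4. Sequence the products. With those control reactions blank, human sequence in the knockout demonstrates transgene expression. Sequencing also matters if she applies the assay to F508del or G551D cells, which still make mouse Cftr RNA and can give a band of their own.

5. Describe any gut-corrected results as coming from CFTR-expressing cells. She can expect mostly wild-type cytokine responses with reduced TNF-α, whereas patients' monocyte-derived macrophages release more TNF-α than healthy controls. Human CFTR might be masking hyperinflammation, but simple substitution would not explain the reduction, and species, cell source or culture conditions could also produce the mismatch.

My recommendation is to keep the macrophage question open and replace the planned comparison with the transgene-free pilot.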